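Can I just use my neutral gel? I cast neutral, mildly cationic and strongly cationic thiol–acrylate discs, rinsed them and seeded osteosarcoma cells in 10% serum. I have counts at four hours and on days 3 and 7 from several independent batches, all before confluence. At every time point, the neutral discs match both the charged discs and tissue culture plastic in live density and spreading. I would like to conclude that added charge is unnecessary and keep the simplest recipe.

Yes, keep the neutral recipe. The time to distrust a charge series is when briefly rinsed neutral or weakly charged gels do badly and highly charged ones do well. That pattern can reflect leachable material hindering attachment, with strong charge compensating. You would then dialyze cured discs for several days and compare them with rinsed ones before claiming that charge is required.

Your neutral discs already perform like plastic, from early attachment onward and before crowding could conceal a difference. There is no suppressed colonization for dialysis to rescue, so you do not need it to answer this question.

Analyze the data as you normally would. Calculate one mean live density per formulation, time point and biological replicate, then report the cationic-to-neutral ratios with confidence intervals. Show spread area and the plastic controls beside them. The intervals matter because a nonsignificant difference alone does not establish equality. You can state that these cells colonize your gel without added cationic groups in 10% serum, without extending that claim to other cells or serum-free medium.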